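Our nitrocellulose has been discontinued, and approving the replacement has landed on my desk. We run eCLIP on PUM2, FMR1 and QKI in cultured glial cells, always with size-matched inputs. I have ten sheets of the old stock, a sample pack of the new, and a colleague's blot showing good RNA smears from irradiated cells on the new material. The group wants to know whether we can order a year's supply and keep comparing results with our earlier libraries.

The usual test is to see a good smear and approve the membrane, assuming that protein sticks and free RNA passes through. The flaw is that some products also retain non-crosslinked RNA. I should allow for something near a tenth of the signal, and occasionally a fifth or more. The evidence is narrow and the mechanism unsettled, so ours could be negligible. What I most need is the missing unirradiated lane.

For each protein, I'll immunoprecipitate from matched amounts of irradiated and unirradiated cells and ligate biotinylated cytidine where the RNA adapter would go. I'll run each pair together, splitting the material between old and new stock, and develop by chemiluminescence.

Next I'll box the area we normally cut out, using the same unsaturated exposure for both lanes. My ratio is (irradiated signal − local background) / (unirradiated signal − local background). Its reciprocal is the approximate share that doesn't need UV.

I'll look into anything below about five, remembering that this isn't a validated cutoff. Unirradiated signal that shrinks on the other stock implicates the membrane. If both lanes are weak, I should examine crosslinking and recovery.

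Contamination needs its own check. A sheet can bring RNA with it, and inputs are especially exposed because they get their adapters after transfer. I'll search their reads for foreign sequences. The stock that does better here could easily do worse on retention.

An ugly blot won't be enough for me to refuse the order, since visible background usually changes eCLIP enrichment little. I'll first make replicate libraries on both stocks and compare peak fold-enrichment over size-matched input, with replicates on one stock as my yardstick. I'll also compare recovery of significant peaks and enrichment of repetitive and abundant RNA families. If the stocks agree as closely as replicates, retention is unlikely to be distorting our results. I wouldn't extend that conclusion to protocols lacking input normalization.

My report will describe transfer as enriching for crosslinked RNA and give the remainder for each stock.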